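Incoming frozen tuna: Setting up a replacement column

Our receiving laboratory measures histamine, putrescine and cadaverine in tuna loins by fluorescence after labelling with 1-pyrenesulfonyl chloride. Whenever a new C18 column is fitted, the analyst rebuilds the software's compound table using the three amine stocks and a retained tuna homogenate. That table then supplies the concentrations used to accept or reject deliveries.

These three amines can give five peaks, because fully labelled histamine can elute as three widely spaced products. All three carry two labels and show excimer fluorescence, so a table with one entry per amine can be incomplete.

1. Run the labelled stocks individually at several strengths, with a reagent blank. A mixture cannot show which amine owns which peak.

2. Enter as histamine every excimer peak that scales with its stock, however early it appears. Documentation of this behaviour is slight, so let your own runs decide the number.

3. Inspect the region immediately after cadaverine, and alter the gradient until resolution from histamine reaches 1.5. A merged peak credits histamine to the wrong amine.

4. Group the histamine entries so that their areas are added for every calibrant and loin. The total protects against changing proportions among the products.

5. Test whether spiked tuna gives the same slope as pure standards. If not, use additions made before extraction and take intercept over slope. Verify recovery with further spikes, since low readings could pass a bad delivery.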